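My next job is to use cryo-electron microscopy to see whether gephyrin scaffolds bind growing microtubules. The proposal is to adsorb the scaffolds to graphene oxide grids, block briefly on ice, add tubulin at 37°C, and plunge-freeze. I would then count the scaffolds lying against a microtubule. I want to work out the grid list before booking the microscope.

A quick count would credit gephyrin with every contact, including any where the support alone holds the microtubule. On hydrophilized Formvar, microtubules assembling at 37°C stick without any sample, even after a little blocking on ice. I don't know whether graphene oxide does the same, so I need to look.

1. I will start with scaffold-free grids and borrow the Formvar recipe. That means 10 minutes in 10% goat serum and 3 minutes in 5% bovine serum albumin, on ice, in 20 mM Tris-buffered saline at pH 7.5. After a cold tubulin buffer rinse come another 15 minutes in 10% goat serum at 37°C. Both serum solutions get protease inhibitor cocktail at 1:100. Even on Formvar, this leaves some sticking.

2. The warm step is said to be necessary there, but equal time in the cold might serve. I will prepare duplicates with the second block at each temperature, plus unblocked grids to see whether microtubules form and stick.

3. I will rinse them alike, give them one tubulin mix for 5 minutes at 37°C, freeze them, and count microtubules in ten random fields each. I will also see whether serum spoils the contrast. If blocking helps, the second step stays warm unless ice does equally well.

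4. I will search the tubulin-only images for particles that could pass for scaffolds, and exclude that kind from later counts.

5. The conclusion depends most on a comparison with latex beads of roughly scaffold size. I will adsorb beads and scaffolds to separate grids before blocking, then match every later treatment.

6. Using one definition of contact, I will calculate touching particles divided by all particles for each set. Latex is not protein, so a narrow gap will not persuade me.

I will book the first session for empty grids and the second for scaffolds and beads together, and call it binding only if the scaffolds come out well ahead.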